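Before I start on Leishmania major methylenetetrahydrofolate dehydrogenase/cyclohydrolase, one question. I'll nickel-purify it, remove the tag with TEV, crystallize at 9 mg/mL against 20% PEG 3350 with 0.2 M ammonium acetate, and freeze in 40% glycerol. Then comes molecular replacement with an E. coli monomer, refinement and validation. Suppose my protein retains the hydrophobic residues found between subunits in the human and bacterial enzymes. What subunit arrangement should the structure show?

The human dehydrogenase/cyclohydrolase domain and the E. coli enzyme both form twofold symmetric dimers, with a substantial interface between their nucleotide-binding domains. If your protein keeps those hydrophobic residues, the main question is whether anything in the preparation could pull that interface apart.

Taking a subunit as roughly 32 kDa, 9 mg/mL is about 0.3 mM, or about 0.14 mM just after mixing equally with reservoir. An interface of this kind, burying very roughly 1,000 to 1,500 Å² per subunit, would usually have a dissociation constant in the low micromolar range or tighter. You would be around a hundredfold or more above that, and even a weak 10 μM constant would leave over 80% of the subunits paired in the fresh drop. PEG and 0.2 M ammonium acetate are mild and should not disrupt hydrophobic packing. The glycerol arrives after the lattice has formed, so a brief soak might harm diffraction but is very unlikely to rearrange the subunits.

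The other thing to consider is whether searching with a monomer could give you a misleading assembly. It does not impose one, because the diffraction data determine where each copy sits. However, the asymmetric unit may contain one chain, two or more, and if it contains only one, the partner will be generated by a crystallographic twofold axis. Displaying symmetry mates and running PISA will distinguish the large conserved interface from the smaller packing contacts.

You should see a homodimer of roughly 64 kDa, arranged like the human and bacterial enzymes, with the conserved hydrophobic residues buried around the twofold axis. Each subunit should have two α/β domains with its own active-site cleft between them. Your plan is suitable as it stands.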